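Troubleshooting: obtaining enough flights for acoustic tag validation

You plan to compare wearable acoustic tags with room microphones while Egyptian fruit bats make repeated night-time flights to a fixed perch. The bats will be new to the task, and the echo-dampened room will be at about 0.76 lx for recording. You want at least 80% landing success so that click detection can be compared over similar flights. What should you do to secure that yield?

Check the lighting planned for initial training before anything else. Using the recording level throughout seems sensible for a nocturnal animal with sonar, but naive bats started there remain below 80% even with roughly 100 trials. You could easily blame the tags for this. Bats that learn in the light quickly return to criterion in dim conditions.

Prepare them as follows.

1. Secure the perch and record its coordinates.
2. Train at 28 lx until each bat lands on at least 80% of trials for two days in a row.
3. Provide about 90 additional lit trials per bat. Transfer without them has yet to be demonstrated.
4. Reduce the light to 0.76 lx and retrain to the same criterion with the perch unmoved.
5. Begin validation, budgeting about five trials for every four landings. Repeated approaches are more frequent in dim light, so they do not by themselves indicate a tag problem.

If success drops suddenly, measure the perch position. Trained bats often go on aiming their clicks at the former location, and a displacement of only 15 cm in dim light makes about half of trials fail. Arrange the microphones around the perch.

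If one bat stalls after the switch, try more lit sessions or lower the light gradually. Either is worth attempting, though neither can be promised to help.

If stalling is widespread or your setup differs, start a few naive bats in the light and a few at the recording level. Follow each for up to about 100 trials, then transfer those that pass in the light. When neither group gets going, inspect the perch and reward. When dim starters perform equally well, drop the lit stage. When only light starters qualify at the recording level, put every bat through lit training before judging any tag.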